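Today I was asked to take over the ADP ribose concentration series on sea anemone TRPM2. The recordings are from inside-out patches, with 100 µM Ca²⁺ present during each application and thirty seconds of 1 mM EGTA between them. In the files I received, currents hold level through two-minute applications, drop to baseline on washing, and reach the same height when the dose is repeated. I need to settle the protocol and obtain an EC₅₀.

Ca²⁺ can be trapped in an inactivated state when it binds much more tightly there. That appears to happen in human TRPM2, where nanomolar Ca²⁺ in EGTA prevents recovery and a CDTA wash is needed. My currents stay level and repeat at full height, so there is no inactivated pool to rescue.

I will keep the thirty-second EGTA washes. I will bracket each test concentration with saturating ADP ribose, divide its steady current by the mean of those references, and fit the Hill equation to get the EC₅₀.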